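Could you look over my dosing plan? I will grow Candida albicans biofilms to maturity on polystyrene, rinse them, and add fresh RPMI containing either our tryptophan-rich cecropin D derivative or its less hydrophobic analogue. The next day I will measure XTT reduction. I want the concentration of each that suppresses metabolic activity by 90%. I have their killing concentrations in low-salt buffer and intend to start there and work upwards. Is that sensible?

Yes, work upwards. Starting at the buffer value would be a mistake if you wanted a sublethal dose for dilute cultures in RPMI. There, the tryptophan-rich peptide already inhibits growth by 90% at that concentration, although its analogue needs about 30 times its own. You want to suppress mature biofilm, and for that both peptides need far more than their buffer values. Even fully preventing biofilm over 24 hours takes two to four times the concentration that inhibits a dilute culture by 90%, and an established biofilm takes more still.

1. Grow all the biofilms from the same inoculum for the same time, and rinse them alike, so that the wells are comparable.
2. Prepare a separate twofold series of each peptide in your treatment RPMI, rising from its buffer killing concentration. Expect the useful wells to lie many times above that starting point.
3. Include untreated biofilms to define full activity, and cell-free wells to give the background.
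4. Treat for the period you planned, then read XTT reduction in the same way across the plate.
5. Subtract the background and divide each reading by the corrected untreated reading. The lowest concentration leaving 10% of the activity or less is your endpoint.
6. If a peptide never reaches that level, report its endpoint as greater than the highest concentration tested. Do not estimate it from the other peptide's curve.
7. Count colonies if you also want to claim killing, because XTT reports metabolic activity.

The size of the increase is known for only one strain, so take the exact figures from your own plates, and measure again if you change the medium or biofilm age. You do not need to search below the buffer values for this purpose. Go ahead with the upward series.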